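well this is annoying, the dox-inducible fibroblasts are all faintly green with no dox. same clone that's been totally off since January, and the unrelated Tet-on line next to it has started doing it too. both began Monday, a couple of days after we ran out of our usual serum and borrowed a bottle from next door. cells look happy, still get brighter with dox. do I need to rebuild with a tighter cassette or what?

No, don't rebuild. The borrowed serum very likely contains traces of tetracyclines, which turn up in some bovine lots and can partly activate Tet-on systems. Two unrelated lines turning green together just after a serum change is the classic pattern.

Get your old lot or serum tested as tetracycline-free, and make a completely fresh bottle of medium. Split the cells into that and the borrowed-serum medium side by side, with a plus-dox well and parental cells for autofluorescence. Wash two or three times with PBS, then wash and change the medium again after they attach, because tetracyclines linger in cells and matrix. Compare by flow or at fixed exposure. You should see fading in two or three days, although stable GFP can take about a week to clear.

If the parental cells look equally green, check medium autofluorescence and the microscope settings. If only the Tet lines stay green after a week in good serum, replace any shared reagents that could have picked up dox and thaw an early vial into clean medium.

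Treat the no-dox controls collected since the switch as partly induced. When you reorder, test a sample on this clone and reserve plenty of that lot. Next door may appreciate a warning if they run Tet lines too.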